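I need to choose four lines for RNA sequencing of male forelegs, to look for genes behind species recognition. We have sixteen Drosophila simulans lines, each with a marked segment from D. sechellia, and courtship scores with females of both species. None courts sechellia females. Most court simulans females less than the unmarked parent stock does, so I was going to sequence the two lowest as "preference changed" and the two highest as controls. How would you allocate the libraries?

Hold the libraries until you know which lines differ in preference. Your lowest lines may just be poor courters, in which case you would be sequencing differences in vigor. The sechellia zeros cannot rank them either, because a segment can change preference without defeating all the reasons a male rejects that species.

Breed simulans/sechellia F1 females as a milder target. Support for this tactic is limited and comes from another species pair, so verify that these females carry the sechellia pheromone and that parental males court them occasionally. Males with the whole relevant donor chromosome should prefer them.

Then test half of each line's males with F1 females and half with simulans females, allowing about 80 per half to detect large shifts. Rank lines by the F1 courtship fraction minus the simulans fraction, using Fisher's exact tests with Holm correction.

Check significantly positive lines with pheromone-perfumed versus solvent-treated simulans females. Spend your libraries on replicates of confirmed lines and of marked lines that retain the usual preference, ideally with similar overall activity.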